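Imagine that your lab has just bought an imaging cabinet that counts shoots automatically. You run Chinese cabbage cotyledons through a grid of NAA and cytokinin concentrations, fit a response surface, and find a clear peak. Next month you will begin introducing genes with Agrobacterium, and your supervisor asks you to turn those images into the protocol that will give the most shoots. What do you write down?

Your peak describes uninfected tissue. Once you add Agrobacterium, expect something like half the shoots to disappear and the best NAA level to move upward. So reload the cabinet with inoculated explants, fix the cytokinin, and step NAA up from your old optimum through several higher values.

Now think about the plate your camera never saw, the one where the seeds germinated. Put 50 µM tenoxicam in that medium, and only that medium. It quiets plant immunity, and it can buy you about four shoots for every three you would otherwise get after infection. You will be tempted to add it when the bacteria go on, or while shoots are forming, but neither pays. Perhaps defences must already be down, although that mechanism is unproven.

The evidence is still modest, so let your cabinet check it. Image three replicates of 50 explants each from treated and solvent-grown seedlings, with uninfected plates for reference, and compare shoots per explant at 25–30 days. Then genotype, because a shoot count cannot tell you how many independent transformants you have.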